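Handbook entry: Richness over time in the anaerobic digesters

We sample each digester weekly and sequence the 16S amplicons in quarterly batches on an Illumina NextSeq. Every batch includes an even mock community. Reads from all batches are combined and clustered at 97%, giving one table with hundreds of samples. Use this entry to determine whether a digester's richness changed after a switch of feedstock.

1. Exclude PhiX and other non-16S reads before clustering and chimera checking, so they cannot become OTUs.
2. Remove whole-table singletons and doubletons, then provisionally OTUs below 0.005% of all reads, since many are errors.
3. Hide feedstock labels and count surviving OTUs per library at several surrounding thresholds. Lower the threshold if credible brief blooms disappear. Across 400 equally deep samples, an OTU present only once needs 2% of that sample to survive.
4. Never tighten the filter merely to make the mock correct. Its abundant members withstand settings that delete rare sludge organisms.
5. Verify the mock's members and inspect its surplus. Mosaics of reference sequences indicate chimeras, and sludge sequences suggest contamination.
6. If several-fold inflation persists, trace contamination and change pipeline for all batches. Avoid uclust, because it can leave hundreds of false OTUs where UPARSE, mothur and denoisers usually leave few.
7. Estimate leakage from foreign reads in each mock, because whole-table filtering misses spillover from abundant OTUs.
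8. Rarefy equally and compare time points across thresholds, since a trend may depend on filtering.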